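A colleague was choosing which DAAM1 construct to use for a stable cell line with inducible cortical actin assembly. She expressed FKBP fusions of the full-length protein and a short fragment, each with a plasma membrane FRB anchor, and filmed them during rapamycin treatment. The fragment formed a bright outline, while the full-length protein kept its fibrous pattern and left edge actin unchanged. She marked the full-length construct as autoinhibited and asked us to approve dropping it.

Most people would drop it or add an activating mutation, but either choice judges a protein that never reached the test site. Actin appears to retain full-length DAAM1, so rapamycin alone barely moves it.

Before choosing, she should confirm that free FKBP relocates in the same cells. If it does, she should release DAAM1 with 500 nM latrunculin A in the presence of 1 µM rapamycin, imaging every minute. Once the fusion lines the membrane and small actin foci appear, usually at 15–20 minutes, she should wash three times within about three minutes in warm medium containing 1 µM rapamycin alone. Filming must restart at once to catch regrowth.

The construct remains a candidate if edge actin rises and central actin falls relative to cells pulsed and washed without rapamycin. The fragment needs the same treatment for a fair comparison. This approach has been tested only narrowly and measures recovery, so if her line must respond without actin disruption, she should check that separately.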